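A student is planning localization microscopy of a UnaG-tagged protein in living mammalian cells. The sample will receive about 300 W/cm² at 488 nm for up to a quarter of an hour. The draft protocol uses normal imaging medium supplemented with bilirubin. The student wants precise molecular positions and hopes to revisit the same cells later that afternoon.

Question 1. Which change would help most, and why?

Answer. Include an oxygen scavenger with the bilirubin. Aeration seems safer, but it hastens the photo-oxidation that turns UnaG off, and prolonged illumination freezes unprotected cells. At this intensity, k_off is approximately 0.10 × 300 = 30 s⁻¹ in air, versus 0.02 × 300 = 6 s⁻¹ with scavenger. Longer events provide more photons, and ligand exchange keeps them coming.

Question 2. How should the sample be prepared?

Answer. Buffer phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, and include 2% w/v glucose. Mix in 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin right before acquisition. Use plenty of liquid, and return the cells to growth medium when finished.

Question 3. Will the cells be alive later?

Answer. Survival beyond three hours is a reasonable expectation, although it is established only for Cos7 under epi-illumination. Follow exposed and unexposed cells for shape, viability staining and internal motion, since frozen cells can look intact. Oxygen-dependent processes may still be disturbed.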